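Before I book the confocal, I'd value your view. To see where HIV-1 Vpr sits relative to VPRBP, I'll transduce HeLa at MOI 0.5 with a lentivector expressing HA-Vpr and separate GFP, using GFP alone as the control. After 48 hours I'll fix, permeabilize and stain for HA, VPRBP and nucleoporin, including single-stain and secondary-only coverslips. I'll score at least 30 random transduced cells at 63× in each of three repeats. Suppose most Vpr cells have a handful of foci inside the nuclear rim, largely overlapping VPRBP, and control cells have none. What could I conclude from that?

One consideration is whether the tag could create the foci. HA is only nine residues long and has no appreciable tendency to self-associate, whereas Vpr itself oligomerises and binds VPRBP. The tag would have to drive clustering in most cells, which is unlikely. Gross overexpression is also limited, since at MOI 0.5 roughly three quarters of transduced cells should carry one vector copy, and the separate GFP cannot cluster Vpr.

False overlap is the other concern. Bleed-through and nonspecific secondary binding strong enough to produce distinct foci would show on the single-stain and secondary-only coverslips. Widespread nuclear VPRBP could overlap any spot by chance, so overlap should mean local VPRBP enrichment at each focus. Repeated coincidence of a handful of discrete spots is very unlikely to be accidental. Optical sections through the nucleoporin rim will distinguish interior foci from those on the envelope.

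With those controls clean, the result would show that HA-Vpr forms intranuclear foci that colocalise with endogenous VPRBP in HeLa cells. The absence of VPRBP foci in GFP-only cells would further indicate that Vpr expression concentrates VPRBP at those sites, consistent with their known association. At a resolution of roughly 200 to 250 nm, the images would not by themselves establish direct binding, a requirement for VPRBP in forming the foci, or a role in G2 arrest. The design answers the localisation question, and the confocal is worth booking.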